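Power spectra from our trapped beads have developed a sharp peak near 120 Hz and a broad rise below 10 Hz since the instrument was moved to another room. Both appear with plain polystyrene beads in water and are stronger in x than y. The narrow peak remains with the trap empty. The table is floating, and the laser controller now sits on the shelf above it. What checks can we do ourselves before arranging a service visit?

You probably have two problems: room light or mains pickup at 120 Hz, and drafts or vibration below 10 Hz. A peak that survives an empty trap points to the detector, electronics or laser. Save a 60 second baseline with and without a bead, then change one thing at a time.

For the peak, switch off the room lights and illuminator first, since lamps on 60 Hz mains flicker at 120 Hz. If it disappears, shield the detector and add a laser line filter. Otherwise, cover the detector. A peak that persists is electrical, so run the controller, detector and acquisition computer from one outlet and separate signal cables from power leads, without lifting any safety grounds. If it needs the laser and appears in the sum signal, suspect intensity ripple. Stray light and pickup can both favor one axis.

For the broad rise, my first bet is air moving across the beam from a vent or the controller's exhaust. Cover the open beam path and briefly stop the ventilation if you can. Next, move the controller to a separate stand, leaving its cables and any fiber slack, because they can carry vibration past the isolators. Press each table corner to check that it floats freely, touches nothing and settles promptly. A distinct hump around 1 to 3 Hz suggests table sway, which could also explain the excess in x.

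If the rise remains, compare an empty trap, a trapped bead and a bead stuck to the coverslip. Excess noise with the empty trap implicates the beam or detector, while noise mainly with the stuck bead implicates stage motion. If only the trapped bead shows it, seal a fresh chamber to exclude flow.

Call service if laser ripple or pointing noise survives all this, and send them the spectra. Meanwhile, you can usually calibrate by excluding the peak and fitting above 20 Hz, provided the corner frequency is well above that. Avoid equipartition, since the extra variance makes stiffness read low.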